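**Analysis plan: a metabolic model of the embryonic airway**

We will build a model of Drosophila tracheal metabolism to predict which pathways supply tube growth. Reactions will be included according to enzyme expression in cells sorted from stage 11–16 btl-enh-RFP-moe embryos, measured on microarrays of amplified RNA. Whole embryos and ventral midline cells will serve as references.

Sample purity will be assessed before modelling. This sort only roughly doubles trachealess and retains transcripts from beyond trachea and midline, so midline correction would still admit other tissues' enzymes.

Replicated pilot sorts, gated against reporter-free cells, will be compared with input by qPCR for readily detectable trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers. Passing requires strong tracheal enrichment with all others except midline nearly absent. Failure will prompt a more specific label, tighter gating and clump exclusion, whose uncertain benefit requires retesting. Only passing preparations will inform the model.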